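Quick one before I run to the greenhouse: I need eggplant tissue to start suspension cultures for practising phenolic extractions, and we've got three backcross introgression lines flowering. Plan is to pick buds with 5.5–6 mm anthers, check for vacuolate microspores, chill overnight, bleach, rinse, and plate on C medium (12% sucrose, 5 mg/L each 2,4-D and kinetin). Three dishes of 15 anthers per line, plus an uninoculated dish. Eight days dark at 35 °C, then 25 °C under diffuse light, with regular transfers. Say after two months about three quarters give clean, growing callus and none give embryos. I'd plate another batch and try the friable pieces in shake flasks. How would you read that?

What matters here is whether you get tissue that will grow in liquid and yield some phenolics, so I would weigh each concern against that.

The callus may well come from anther wall, connective tissue or filament stumps rather than microspores. Strong 2,4-D and kinetin encourage those somatic tissues to divide, and checking the microspore stage does not establish which cells responded. Mixed origin or ploidy would matter for making doubled haploids or comparing the lines genetically, but either kind of cell will serve for extraction practice. The lack of embryos is similarly unsurprising, since the response depends heavily on genotype and continued auxin exposure favours callus.

The 12% sucrose is an osmotic stress as well as a carbon source, and together with the chilling and heat it could alter phenolic content. Kinetin and 2,4-D can shift that metabolism too. You are not trying to measure the plants' natural profile, though, and sustained growth would show that the tissue tolerates the treatment. Bleach injury and phenolic oxidation can brown and kill eggplant explants, but three quarters still growing at two months argues against either being limiting.

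The uninoculated dish only checks the medium and handling, so it cannot exclude microbes carried inside the buds. Two months of clean growth through regular transfers is better reassurance, and anything latent will probably show up as cloudy liquid. Some callus may also stay clumped or brown when shaken, which is exactly what a trial with friable pieces will tell you at little cost.

I would read that result as a usable source of anther-derived callus, of undetermined cellular origin, and I am fairly confident that is all you need. The remaining risk is mainly slow establishment in liquid. Go ahead with the next batch and the shake flasks as planned.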